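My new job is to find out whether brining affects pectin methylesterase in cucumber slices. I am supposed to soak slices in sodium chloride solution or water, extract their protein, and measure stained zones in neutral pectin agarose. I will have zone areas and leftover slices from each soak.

Most people would compare the two extracts and stop. I'd learn only about extractable activity that way. In Arabidopsis, salt treatment leaves that unchanged, yet salt in the gel strongly raises the reading, and treated seedlings' soluble pectin gives stronger de-esterification signals.

That pattern isn't established for cucumber or acidic assays, so I need my own check. I'll divide one water-soaked sample's extract between gels with and without 100 mM extra NaCl, including boiled blanks. Even if those zones match, I'll blot both soaks' water-soluble pectin with 2F4 antibody in calcium-containing buffer before reporting.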